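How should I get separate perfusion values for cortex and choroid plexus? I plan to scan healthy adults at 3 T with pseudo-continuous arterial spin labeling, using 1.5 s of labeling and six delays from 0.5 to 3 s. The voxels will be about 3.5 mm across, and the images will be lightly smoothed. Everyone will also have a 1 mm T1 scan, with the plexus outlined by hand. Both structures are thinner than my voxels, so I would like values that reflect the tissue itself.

Each voxel's control-minus-label signal is a mixture from gray matter (GM), white matter (WM) and spaces filled with cerebrospinal fluid (CSF). Labeled water reaches that fluid, even around the cortex. The usual partial volume regression fits only GM and WM, so it counts anything in CSF spaces as tissue perfusion. Give CSF its own term.

1. Make GM, WM and CSF fraction maps from the T1, counting plexus as GM, and bring them into perfusion space.
2. At each delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over a 5 × 5 in-plane kernel. ΔM is the difference signal, each p is a fraction, and each m is an unknown compartment signal.
3. Keep the term at all six delays, even though it can add noise at those of 1.5 s or less. Drop it only where the whole kernel holds almost no CSF, because it is unstable there.
4. Fit your usual kinetic model to mGM.

In data like yours, expect GM estimates to shift by about 10% in cortex and 30% in the plexus, falling beside ventricles and sulci even at routine delays. Labeled fluid likely explains part of the plexus shift and possibly part of the cortical one, and arteries crossing CSF likely contribute. Those percentages are differences between fits. The evidence for better accuracy comes from simplified simulations without arterial signal.

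Do not read mCSF as blood–CSF exchange, since it peaks much earlier than real CSF signal.

Finally, repeat the analysis without the term, because your tissues border fluid. If your conclusion changes, keep the term, check the segmentation, match the maps' blur to the images, and show both fits. The gap cannot tell you its cause or which fit is closer. If the conclusion holds, note that both fits could share segmentation or arterial errors, and report the three-compartment values.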